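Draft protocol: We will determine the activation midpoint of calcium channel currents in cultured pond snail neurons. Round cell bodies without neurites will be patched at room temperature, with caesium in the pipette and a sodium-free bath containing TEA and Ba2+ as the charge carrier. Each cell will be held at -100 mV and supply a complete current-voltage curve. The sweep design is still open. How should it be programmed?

Comments: Poor space clamp is the standard concern in neurons, but choosing cells without neurites largely answers it. I would look at the assumption that a cell is unchanged by the tests already made on it. Where each trial diminishes the next, a curve assembled from successive trials records their history as well as the intended variable. With ascending voltages, you would underestimate the upper points and probably place the midpoint too negative.

There are grounds to suspect this here. Ba2+ currents through Trichoplax CaV2 decrease with repeated pulses even after 60 s rests at -100 mV, and a 50 ms prepulse to -200 mV stops the loss. Similar decay has been reported in snail neurons. As the mechanism is unknown, neither the problem nor the cure can be assumed for your cells, so test both:

1. In a Ba2+-only bath, repeat a +10 mV step every 30 s and plot peak against pulse number. If it is flat, use ordinary steps.
2. If it falls, double the interval to test for accumulated inactivation, and repeat in Ca2+. Decay in both ions probably has another cause.
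3. For persistent decay confined to Ba2+, insert 50 ms at -200 mV immediately before each step, monitoring leak.
4. If the remedy carries over, it should level the Ba2+ series and leave Ca2+ currents unchanged. In that case, include it in every sweep of the curve.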